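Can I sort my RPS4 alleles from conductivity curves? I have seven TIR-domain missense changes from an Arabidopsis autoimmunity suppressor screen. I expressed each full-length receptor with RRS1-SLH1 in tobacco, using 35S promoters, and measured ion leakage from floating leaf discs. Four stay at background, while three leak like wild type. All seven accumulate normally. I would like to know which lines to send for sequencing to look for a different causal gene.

Best answer: Before you choose, put all seven changes into RPS4 residues 1–250 with a C-terminal GFP tag. The wild-type fragment kills tobacco cells by itself, and it can expose signaling defects that the overexpressed receptor pair hides. A conductivity meter cannot get around that masking, because the cells really are dying. Activating the pair with an effector can miss the same defects.

Infiltrate each fragment without partner or effector, with the wild-type fragment and GFP alone on the same leaf. Measure leakage as before, inspect intact patches at about three days, and blot samples taken before collapse.

An allele is impaired if it reproducibly lowers death in either format while accumulating normally. Your four already qualify. If any of the other three fails as a fragment, report a TIR signaling defect. Only those active in both formats are candidate passengers.

The evidence for this comes from one receptor, and fragments might flag changes that plants tolerate. Include a known neutral variant if possible, and check those three lines by complementation crosses.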